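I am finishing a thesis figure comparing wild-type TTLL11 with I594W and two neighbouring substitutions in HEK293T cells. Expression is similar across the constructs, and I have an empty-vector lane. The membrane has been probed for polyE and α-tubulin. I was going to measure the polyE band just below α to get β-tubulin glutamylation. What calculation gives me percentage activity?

First reprobe with a β-tubulin antibody. The band you chose may be an unidentified TTLL11 substrate that migrates between α and β and remains modified when microtubule binding is lost, making defective mutants look active. Empty-vector subtraction cannot remove it. Measure only the polyE that aligns with β, rerunning the gel if bands overlap. With R as that signal over total tubulin, percentage activity is 100 × (R_mutant − R_empty)/(R_wild-type − R_empty). Support for this pattern is qualitative, so verify that your I594W lane fades at β while keeping the intervening band.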